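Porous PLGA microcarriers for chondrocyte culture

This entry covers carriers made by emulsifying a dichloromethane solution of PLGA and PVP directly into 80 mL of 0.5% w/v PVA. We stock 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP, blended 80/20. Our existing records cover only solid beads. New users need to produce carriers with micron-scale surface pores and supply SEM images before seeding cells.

1. Dissolve the blend at 200 g/L total, since the volumes below assume that concentration.
2. **Measure out 1.6 mL, which is 2% of the bath volume.** This is the critical choice. Pores are submicron near 1%, reach micron scale at 2–2.5%, and dwindle or disappear from 3%. Staying below dichloromethane saturation, roughly 1–1.5%, therefore supplies too little oil, while a generous pour supplies too much.
3. On first use, also prepare 1.2, 2.0 and 2.4 mL batches. Evidence for the range is thin, and fine pores alone cannot distinguish too little oil from too much.
4. Inject each into its own bath, homogenize at 11,000 rpm for one minute, and evaporate overnight at room temperature. Keep these conditions constant, because changes may shift the best ratio.
5. Freeze-dry, wash to remove PVP, and sieve between 40 and 100 µm to exclude fines and clumps.
6. Verify PVP removal by FTIR and measure several carriers per batch by SEM, since one may be unrepresentative. Adopt the best volume before considering etching, which cannot reliably correct it.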